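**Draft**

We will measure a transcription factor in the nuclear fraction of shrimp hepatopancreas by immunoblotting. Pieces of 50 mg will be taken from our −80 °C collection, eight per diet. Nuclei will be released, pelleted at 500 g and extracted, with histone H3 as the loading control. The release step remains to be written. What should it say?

**Comments**

The missing step must dismantle one structure while sparing another. Such steps have a best intensity, beyond which collateral damage wins. Bacteria given too much ultrasound, for example, yield a less active protein-making extract, possibly because interfering material escapes.

Here the excess would be routine detergent lysis. Damaged nuclei could leak your factor into the discarded supernatant, making its nuclear level look too low.

Frozen shrimp hepatopancreas sheds its nuclei simply by thawing in salt-Tris buffer. The customary Tween-20 can leave them unusable, probably by acting on them directly, though the evidence is qualitative. Write this:

1. Thaw each piece in 1 mL of ice-cold salt-Tris buffer containing protease inhibitors but no detergent.
2. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200.
3. Strain through 40 µm and then 20 µm, with no lysis incubation.
4. Confirm intact nuclei in a stained pilot, then pellet for five minutes at 4 °C.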